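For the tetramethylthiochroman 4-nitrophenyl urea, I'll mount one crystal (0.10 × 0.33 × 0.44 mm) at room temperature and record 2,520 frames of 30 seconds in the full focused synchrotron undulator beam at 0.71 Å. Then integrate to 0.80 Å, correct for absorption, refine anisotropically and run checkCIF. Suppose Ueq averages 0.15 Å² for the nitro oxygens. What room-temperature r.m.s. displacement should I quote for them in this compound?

Let's put the arithmetic up first: the square root of 0.15 Å² is 0.39 Å. That describes the compound only if the crystal survives the measurement, and 2,520 frames of 30 seconds make 21 hours of exposure, a schedule suited to a laboratory tube.

We don't have the flux, so let's take roughly 10¹² photons per second. At 17.5 keV that is about 3 mW. Our crystal weighs about 20 micrograms and absorbs a few percent of the beam, giving roughly 5 kGy per second averaged over its volume, and more at the focus. Over the run we reach hundreds of megagrays. Organic crystals at room temperature commonly suffer at doses of the order of a megagray or less, which we deliver within minutes. Even a hundredfold weaker beam would leave us in trouble.

Damage erases high-angle intensity first, and refinement reads that loss as larger displacement. Nitro groups are also readily reduced by radiation, so lost or displaced oxygens, modelled at full occupancy, acquire especially inflated Ueq values. Nitro groups do librate, which makes 0.15 Å² look believable, but neither absorption correction nor checkCIF separates that motion from damage.

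We also have the detector to consider. Thirty seconds from a crystal this large will probably overload the strong reflections, or exceed a counting detector's rate limit, so even the earliest frames may give a distorted scale and displacement parameters.

So we shouldn't quote 0.39 Å as this compound's room-temperature displacement. Most likely the diffraction will fade early, and any refined value will be inflated by an amount we can't recover from Ueq. We should collect a fresh crystal on a laboratory source, or with heavy attenuation and subsecond frames, repeat the opening frames to confirm there is no decay, and quote the square root of that Ueq as the direction-averaged r.m.s. displacement.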